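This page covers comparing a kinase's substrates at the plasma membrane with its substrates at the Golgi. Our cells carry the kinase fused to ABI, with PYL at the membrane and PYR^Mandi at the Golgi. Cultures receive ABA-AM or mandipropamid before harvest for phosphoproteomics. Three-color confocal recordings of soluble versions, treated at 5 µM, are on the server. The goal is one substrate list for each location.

1. Check both receptors under each drug before harvesting. Despite its reputed insensitivity, PYR^Mandi responds weakly to 5 µM ABA-AM even alongside PYL, so Golgi substrates could enter the membrane list. Mandipropamid does not detectably activate PYL.
2. Analyze the recordings by raster spectral image correlation, using cells with intensities within threefold. Calculate max(Gij/Gi, Gij/Gj), the larger ratio of cross-correlation to autocorrelation amplitude, because bound proteins fluctuate together.
3. Fit a diffusion model to separate faint binding from noise. Score zero if it cannot converge meaningfully.
4. Subtract the unlinked-fluorophore value and normalize to tandem fusions, using same-day controls because alignment drifts.
5. Above all, titrate ABA-AM down. Around 200 nM, expect under 10% unwanted binding. Confirm that PYL recruitment remains sufficient, since the two drugs are not equally efficient.
6. Image the anchored constructs before and after dosing, scoring ABI at both sites. The suggested dose has only limited support from COS-7 cells and needs confirming in ours.
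7. For sequential comparisons, give 200 nM ABA-AM, then 20 µM PANMe to free the kinase, then 200 nM mandipropamid.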